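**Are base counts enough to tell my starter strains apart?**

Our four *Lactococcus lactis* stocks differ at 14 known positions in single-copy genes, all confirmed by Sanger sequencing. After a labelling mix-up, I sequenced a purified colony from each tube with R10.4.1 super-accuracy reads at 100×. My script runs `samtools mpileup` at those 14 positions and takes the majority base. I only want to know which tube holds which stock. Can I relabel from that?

Yes. Counting falls short when the list of positions comes from Clair3 run with `--haploid_precise`. That option can throw away true SNPs mistaken for heterozygous ones, so a site lost from every carrier never gets counted unless another caller proposes it.

Your 14 positions were established beforehand, and you read them straight from the alignments, so no caller can remove one. Check that each has a clear majority on both strands, mark any others N, and relabel each tube whose profile matches exactly one stock.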